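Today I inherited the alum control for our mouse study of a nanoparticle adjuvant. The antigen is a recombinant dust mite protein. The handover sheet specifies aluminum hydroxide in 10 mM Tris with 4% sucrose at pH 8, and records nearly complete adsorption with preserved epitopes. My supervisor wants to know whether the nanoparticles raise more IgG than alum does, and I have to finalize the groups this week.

This recipe has an ionic strength of only about 5 mM. Alum can immunize poorly in so little salt despite excellent binding, so I might hand the nanoparticles an easy win. I will make a version with 140 mM final NaCl and recheck solubility, adsorption and epitopes. Then I will choose by IgG across a hundredfold antigen range, keeping aluminum constant. The salt effect is not established across antigens, so I would like to test both recipes. If only one fits, I will take the one with NaCl.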